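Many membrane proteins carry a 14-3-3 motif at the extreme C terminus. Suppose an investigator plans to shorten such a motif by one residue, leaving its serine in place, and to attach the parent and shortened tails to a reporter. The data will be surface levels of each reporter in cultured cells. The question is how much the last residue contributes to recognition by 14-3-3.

The usual approach treats lost surface expression as lost binding. Its flaw is that the tail must be phosphorylated before 14-3-3 can recognize it, and one mutation can affect both steps. In human TASK-3, deleting the final valine removes most surface expression and cuts phosphorylation by PKA about threefold. Yet the phosphopeptide binds every isoform except sigma only severalfold to roughly twentyfold more weakly, mostly at low micromolar concentrations. The trafficking failure probably reflects both defects. For a new motif, measure each directly.

1. Obtain labelled synthetic phosphopeptides of the parent and deletion, with unphosphorylated peptide as a control. Supplying the phosphate chemically makes the binding measurement independent of any kinase.

2. Titrate the peptides side by side, reading fluorescence polarization with 10 nM peptide and 1 nM to 100 µM 14-3-3. Use several isoforms, because sigma alone misses the TASK-3 mutant's binding. For planning, a Kd of 3 to 25 times the parent's is only a first guess.

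3. Express the readings as anisotropy, r, and fit r = r0 + (rmax − r0) × C/(Kd + C). Here r0 and rmax are the free and bound values, and C is the 14-3-3 concentration, with peptide well below Kd. Calculate Kd(deletion)/Kd(parent) for each isoform.

4. Run parent, deletion and serine-to-alanine constructs from cells on one Phostag gel, with and without phosphatase. One workable concentration is 75 µM Phostag. A slower band that disappears with phosphatase and is absent from the alanine construct marks phosphorylation of the motif.

5. If the deletion is underphosphorylated, its cellular phenotype cannot reveal its affinity. Compare it with the parent in a short kinase reaction, for example 10 minutes at room temperature with 20 nM PKA and 100 µM ATP. If it is phosphorylated normally, examine other partners, such as the retrieval coat COPI, as well as 14-3-3.

6. Report phosphorylation and affinity separately. Where the deletion binds, give the Kd ratio as the last residue's contribution. Call it a binding knockout only for isoforms that bind the parent phosphopeptide and show no measurable binding to the deletion.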